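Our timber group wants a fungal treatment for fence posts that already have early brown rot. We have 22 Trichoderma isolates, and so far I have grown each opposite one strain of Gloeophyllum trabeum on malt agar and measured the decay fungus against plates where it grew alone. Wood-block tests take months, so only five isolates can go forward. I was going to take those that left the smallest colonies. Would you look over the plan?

Before choosing, find out whether the decay fungus can grow again after each encounter. A small colony may recover once its opponent fades, while a large one may have been killed after it expanded. Your present ranking could discard the isolates that kill established rot.

1. Repeat the pairings with at least two Gloeophyllum strains and three plates per combination. An isolate lethal to one strain may barely harm another.
2. Include each strain alone, opposite a non-antagonistic fungus, and opposite itself. A second filamentous colony can cut growth by something approaching half, so take your baselines from these plates.
3. Before the solitary colonies touch the rim, calculate inhibition as 100 × (C − T)/C, with C the diameter alone and T the paired diameter. Watch for paling, a hint of lysis that can take around ten days.
4. Transfer an equal plug of Gloeophyllum from every plate to fresh agar, including controls and unimpressive pairings. This is the step most likely to change your five. Sample the same position each time, avoiding Trichoderma.
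5. Once control plugs have grown well, calculate vitality as 100 × treated regrowth/control regrowth, leaving out the plug. Zero suggests death, and about 100 means the effect was reversible.
6. Compare replicates and identify what emerged. Trichoderma readily travels with a plug. Flag those cases, because it can be mistaken for regrowth or hold back a living decay fungus.
7. Tabulate both scores by strain. Favor isolates that sharply reduce recovery of at least one strain and inhibit the rest beyond baseline. Fill spare places with other killers and the best reversible inhibitors. If everything recovers normally, use inhibition alone.
8. Verify identity and safety before advancing anything.

There is no validated weighting of the scores, and killing on agar has not been shown to predict better protection. Put both types into your blocks to find out.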